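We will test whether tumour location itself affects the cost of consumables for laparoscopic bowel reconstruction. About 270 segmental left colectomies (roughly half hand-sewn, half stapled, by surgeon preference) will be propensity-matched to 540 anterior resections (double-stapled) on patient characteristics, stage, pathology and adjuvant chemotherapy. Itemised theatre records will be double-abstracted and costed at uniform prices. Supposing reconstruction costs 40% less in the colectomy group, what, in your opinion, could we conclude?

The cost of reconstruction consumables depends mainly on how the bowel is joined. Sutures are cheap, whereas double stapling requires a linear stapler, cartridges and a circular stapler. About half the colectomies are hand-sewn and none of the anterior resections are. Matching on patient and tumour characteristics leaves that imbalance intact, as do uniform prices and careful abstraction.

The imbalance is large enough to explain the entire result. As a rough illustration, suppose a stapled join costs 100 units at either site and a hand-sewn join costs 20. The colectomy group then averages 60 against 100, a 40% saving with no effect of location at all.

Location could be said to act through technique, since it influences which joins are practical. However, hand-sewing within the colectomy group reflects surgeon preference, so the saving could shrink or vanish if those surgeons chose staplers for the same tumours. Adding technique to the propensity score cannot fully resolve this, because there are no hand-sewn anterior resections for comparison.

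The supportable conclusion is that reconstruction consumables cost 40% less for segmental colectomy as these surgeons perform it, most likely because half the joins are hand-sewn. It does not show an effect of location itself. The roughly 135 stapled colectomies should be rematched to anterior resections, accounting for surgeon and itemising devices, and hand-sewn and stapled colectomies should be compared separately. The gap will probably narrow sharply or disappear in the stapled comparison, with any remainder reflecting the stapler types and cartridge numbers used at each site.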